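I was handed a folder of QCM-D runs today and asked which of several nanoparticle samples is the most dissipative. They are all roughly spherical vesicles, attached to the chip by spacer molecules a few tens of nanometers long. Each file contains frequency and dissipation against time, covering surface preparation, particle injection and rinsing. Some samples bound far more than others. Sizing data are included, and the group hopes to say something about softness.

My first instinct is to plot ΔD/|Δf| against |Δf| and read off the intercept, but the spacers rule that out. Particles suspended above a sensor feel each other's flow down to very low coverage. Although |Δf| counts them proportionally, ΔD goes roughly as coverage^0.85. The ratio thus gains about 40% with every tenfold drop in binding, and any intercept would reflect my fitting window. That procedure belongs to directly adsorbed particles. What I need is a in ΔD = a|Δf|^β.

First, I'll confirm that the runs share an overtone, frequency normalization, buffer and spacer. I'll rezero both channels just before particle binding, since leftover shifts from surface preparation would bend a power law.

Next, I'll plot log ΔD against log |Δf|, from where both clear noise and drift up to the plateau. Binning will stop the many plateau points from taking over.

I'll fit each slope freely, looking for straight lines near 0.85, or about 0.8 if radii are near 15 nm.

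Then comes the essential step, which is fixing one β for everything. I'll take 0.85 unless the runs agree on something else, and get ln a by averaging ln ΔD − β ln |Δf|.

As checks, ΔD/|Δf|^β should be level, and a should survive restriction to the |Δf| interval all samples cover. Unequal exponents would make prefactors incomparable, leaving me to compare ΔD at identical |Δf|.

My report will list a, β, units and range. For vesicles, I expect around 0.1–0.3 with ΔD in 10⁻⁶ and Δf in Hz.

This is only an empirical index, and bigger particles or longer spacers raise it, so I'll read the sizing data before mentioning softness. Support is strongest for 25–100 nm radii near 35 MHz, coverages of 0.03–0.5 and gaps above roughly 10 nm. Elsewhere, or with mobile anchors, my own slopes must establish the exponent.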